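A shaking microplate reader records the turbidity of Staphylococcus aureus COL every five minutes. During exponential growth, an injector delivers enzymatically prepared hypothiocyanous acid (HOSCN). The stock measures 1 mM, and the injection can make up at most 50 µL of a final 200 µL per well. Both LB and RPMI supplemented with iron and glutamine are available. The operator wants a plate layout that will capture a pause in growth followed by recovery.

The pause in a turbidity trace depends on the medium as well as the added dose. If growth stops for a time τ and resumes at its original rate k, then afterwards OD(t) = OD(0) × exp[k(t − τ)]. Thus τ is the extra time that treated wells need to reach a chosen exponential-phase OD.

The injector caps the dose at 1 mM × 50/200 = 250 µM. A medium is therefore usable only if τ is clearly positive within that ceiling.

Thiol content would suggest RPMI, but that prediction is backwards. In LB, expect about one hour at 135 µM and two at 250 µM. In supplemented RPMI, expect almost no pause even at the ceiling. The cause is unknown, so τ must be measured.

The layout follows. Assign three independent LB cultures to 0, 95, 135, 175 and 250 µM, and include RPMI wells at 0 and 250 µM. Match cell densities and volumes, use one fresh stock, and read for four hours. These estimates come from one strain and may shift in microplates, so choose from your own delays and plate for survivors to exclude killing.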